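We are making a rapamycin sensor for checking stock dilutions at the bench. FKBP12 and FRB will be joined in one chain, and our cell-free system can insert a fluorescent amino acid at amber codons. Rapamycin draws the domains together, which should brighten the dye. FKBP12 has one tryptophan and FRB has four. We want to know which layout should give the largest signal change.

Tryptophans dim a dye on contact, from its unquenched brightness Fden to F0. Binding restores a fraction r of that loss, so Fsat = F0 + r(Fden − F0). Dividing by F0 gives:

Fsat/F0 = 1 + r(Fden/F0 − 1).

Extra quenching therefore pays only if binding releases it. Use one N-terminal dye, followed by FRB and then FKBP12, so that the richer tryptophan supply lies nearest. A second dye in the linker may quench the first in both states, lowering r and the response. This mechanism is inferred, so compare layouts if you can.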